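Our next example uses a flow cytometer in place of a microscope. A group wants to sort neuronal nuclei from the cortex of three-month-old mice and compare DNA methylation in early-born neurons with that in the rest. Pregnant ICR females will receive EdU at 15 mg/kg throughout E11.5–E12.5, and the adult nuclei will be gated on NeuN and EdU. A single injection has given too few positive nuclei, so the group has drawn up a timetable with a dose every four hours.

Before you think about the sorter, ask whether there will be any adults to sort. Frequent doses leave fewer gaps in S-phase labeling, but on this day of gestation you should expect that timetable to lose almost all the pups to stillbirth or abandonment. The same treatment a day earlier spares somewhat more than half, so tolerance appears to depend on stage.

You therefore settle survival first. Keep the dose at 15 mg/kg and give four intraperitoneal injections, at noon on E11.5, 18:00, midnight and 06:00. This allows viable pups, although the survival rate is not well established. Follow pilot litters through nursing, and if losses are heavy, inject less often. Do not count on smaller doses every four hours, because handling stress may contribute to the losses.

Only then do you measure labeling. In newborn sections, look for roughly five times the density of labeled subplate neurons that one injection gives. On the cytometer, divide double-positive nuclei by all NeuN-positive nuclei. Remember that your negative gate may still contain some neurons born that day.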